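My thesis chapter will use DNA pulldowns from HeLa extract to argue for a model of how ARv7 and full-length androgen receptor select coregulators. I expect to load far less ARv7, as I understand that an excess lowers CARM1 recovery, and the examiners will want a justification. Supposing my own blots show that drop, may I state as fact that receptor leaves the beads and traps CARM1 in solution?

No, because the cause is unknown. You can state plainly that ARv7 recovers less CARM1 at about four times its best input, even when unbound receptor is removed beforehand. Much less receptor remains on the beads after extract and washes, so trapping by released protein is possible. Crowding or aggregation could also hide its binding surfaces.

Your justification needs only the recovery curves. Take each isoform through the whole assay with none, a quarter, one and four times the intended amount, probing for CARM1 and retained receptor. Continue outward if an end point is still improving, reproduce the drop with a separate preparation, and adopt the peak or the start of the plateau.

Base the model on three independent comparisons at those amounts, showing absolute recovery and background-corrected recovery per retained receptor, with differences confirmed in cells. Describe unequal loading as a workable choice that has not been shown to outperform matched loading. In the chapter, write that inputs were selected by CARM1 recovery, and keep trapping in the discussion as one possibility.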